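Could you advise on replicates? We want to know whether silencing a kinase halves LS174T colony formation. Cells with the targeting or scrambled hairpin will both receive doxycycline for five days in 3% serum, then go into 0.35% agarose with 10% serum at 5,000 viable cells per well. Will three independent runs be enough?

Doxycycline's own effects are the usual concern, but your scrambled arm covers those. I'd look at the sparse feeding before the assay, because living material keeps a record of its recent surroundings that a uniform test may not erase. Winter wheat leaves given a standard freeze predict plant survival better after weeks of frost than when freshly hardened, possibly because their membranes have changed.

Your induction period is that earlier exposure. It may leave the scrambled wells almost empty, and no practical number of runs will detect half of almost nothing.

In LS174T, five days at 3% serum can all but eliminate colonies, even with 10% in the agar. Nobody knows why. Before fixing replicates, pilot untreated cells after five days at 3% and at 10%, in triplicate, scoring at 10 to 20 days. Then run both hairpins at both levels, sizing the experiment from the counts and variability where the baseline is measurable.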